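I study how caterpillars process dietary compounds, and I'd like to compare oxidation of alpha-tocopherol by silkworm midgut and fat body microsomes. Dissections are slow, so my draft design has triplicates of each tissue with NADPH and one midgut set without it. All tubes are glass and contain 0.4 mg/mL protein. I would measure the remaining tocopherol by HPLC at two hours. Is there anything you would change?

Above all, add fat body tubes without NADPH. A compound this hydrophobic can go missing without being metabolized, and two preparations may differ in that loss by tens of percentage points despite equal protein in glass. A midgut baseline could invent all the apparent fat body activity, or conceal real activity. The evidence is sparse and does not come from silkworms, but paired tubes will show whether it happens in yours.

Include a blank without microsomes as well. Take samples at zero and several early times, limit plastic contact, and use one extraction procedure throughout. Record measured concentrations beside nominal ones.

For each tissue separately, subtract parent remaining with NADPH from parent remaining without it, divide by starting parent, and multiply by 100.

Should background loss or scatter approach that difference, rely on products measured against authentic standards. Percent conversion is 100 × summed background-corrected moles of products / starting moles of tocopherol, which is a minimum. Compare tissues while products accumulate linearly, and report any large shortfall against depletion as unexplained loss.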